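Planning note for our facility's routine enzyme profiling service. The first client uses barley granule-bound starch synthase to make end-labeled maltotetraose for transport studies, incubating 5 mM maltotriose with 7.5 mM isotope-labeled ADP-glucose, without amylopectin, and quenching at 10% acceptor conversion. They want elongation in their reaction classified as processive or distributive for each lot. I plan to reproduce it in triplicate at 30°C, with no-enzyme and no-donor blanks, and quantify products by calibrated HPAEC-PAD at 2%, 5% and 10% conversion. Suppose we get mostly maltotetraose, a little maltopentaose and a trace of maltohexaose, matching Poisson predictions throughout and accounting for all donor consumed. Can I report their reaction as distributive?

A distributive enzyme releases its product after each glucose addition, so the extended chain must compete with all other acceptors for the next one. If those acceptors react at similar rates, additions per chain follow a Poisson distribution. At 10% conversion the mean is −ln(0.9), or 0.105, and 5 mM maltotriose should give about 474 µM maltotetraose, 25 µM maltopentaose and 0.9 µM maltohexaose.

The first concern is that low conversion might produce mostly maltotetraose under either mechanism. However, a processive enzyme adds again before letting go, so longer products would appear from the outset. The Poisson ratio of maltopentaose to maltotetraose is about 1.0%, 2.6% and 5.3% at the three sampling points, extrapolating to zero. Even a 5% chance of continuing without release would raise the first value to roughly 6%. The expected maltopentaose at that point is about 1 µM, within reach of calibrated HPAEC-PAD, so the series can distinguish these cases.

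A second concern is that a few chains might grow too long to be detected. The short products account for all donor consumed, which excludes a substantial hidden pool, while the blanks cover contaminating oligosaccharides and donor-independent reactions. Donor depletion cannot explain the short chains either, since only about 0.53 mM of the 7.5 mM is used.

The remaining concern is that granule-bound starch synthase may behave more processively with amylopectin or inside a starch granule. That would matter for a claim about the enzyme in barley endosperm. The client, however, is asking about a reaction without amylopectin, and the assay reproduces that reaction up to its actual quench point.

With the stated results, there is little risk of misclassification. The plan can proceed unchanged, and each lot giving this pattern can be reported as distributive under the client's reaction conditions.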